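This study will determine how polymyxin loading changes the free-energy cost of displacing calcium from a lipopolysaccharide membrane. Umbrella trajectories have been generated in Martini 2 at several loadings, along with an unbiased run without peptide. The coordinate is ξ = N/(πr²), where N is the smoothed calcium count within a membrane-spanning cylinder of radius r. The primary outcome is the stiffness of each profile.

**Rationale.** Calcium loss can immobilize the headgroup layer in this model, and higher loadings need less depletion to do so. The resulting stiffening may invert the apparent peptide effect. Overlap and replica agreement cannot exclude this, because all replicas may freeze.

**Screening.** Before any profile is built, every window will be assessed over a final interval of equal length:

1. Calcium, LPS core and headgroup water will each receive a time-averaged lateral density map.
2. Mean lipid A phosphate root mean square fluctuation will be plotted against ξ, alongside the unbiased value.
3. Windows combining reduced fluctuation with sharp spots, particularly in water, will be classed as frozen. Early and late blocks will establish when this developed.

**Estimation.** We will fit F = k(ξ − ξ₀)² + c near each minimum. Lower k will indicate easier displacement only within ranges mobile at every loading. Should none exist, or k rise with freezing, we will declare the effects inseparable.

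**Limitations.** Freezing is a suspected artifact, and this exclusion is unvalidated. Atomistic controls with and without peptide, screened identically, will test the effect's direction.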